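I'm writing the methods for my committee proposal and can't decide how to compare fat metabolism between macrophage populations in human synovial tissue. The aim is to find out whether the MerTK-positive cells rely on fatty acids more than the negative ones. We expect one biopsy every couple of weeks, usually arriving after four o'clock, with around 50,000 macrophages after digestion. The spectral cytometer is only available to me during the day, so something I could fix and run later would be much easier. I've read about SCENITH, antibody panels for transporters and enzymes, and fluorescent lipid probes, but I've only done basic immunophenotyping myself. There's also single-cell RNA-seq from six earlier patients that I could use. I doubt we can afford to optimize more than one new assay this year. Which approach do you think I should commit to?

I'd commit to SCENITH, because it tests metabolic dependence, whereas antibody panels show machinery and lipid probes show uptake. The readout is essentially intracellular staining, so you can fix that evening and finish the next day, although you will need about two hours after digestion.

Standard SCENITH groups fatty acid and amino acid oxidation together, so add an etomoxir arm.

- Split the unsorted digest into five wells of about 10,000 macrophages: vehicle, 100 mM 2-deoxyglucose, 1 µM oligomycin, both together, and 3 µM etomoxir (high doses have off-target effects).
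- Rest the cells for 30 minutes at 37 °C, treat for 15 minutes, then add 10 µg/mL puromycin for 30 minutes.
- Stain for viability and surface markers, fix, and refrigerate until the anti-puromycin stain.
- Compare MerTK-positive and negative cells within each patient, aiming for at least 500 events per population per well.

Optimize on monocyte-derived macrophages at the same cell numbers, and check that MerTK survives your digestion. Cells can compensate by switching fuels, so a small etomoxir effect means low dependence, even if they normally burn fat.

Use the RNA-seq for preliminary data, comparing fatty acid oxidation genes by patient-level pseudobulk. If evening work proves impossible, fall back on a fixed panel including CPT1A and CD36, and reword the aim around metabolic phenotype. In that case, give CPT1A and the transcripts more weight than surface CD36, which can misrank subsets for fatty acid uptake in mouse peritoneum and would need checking against a lipid probe in synovium.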